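An hour in concentrated cycloheximide, a drug used to hold ribosomes in place, can sharply weaken the signal from a protein associated with them. The treatment probably provokes a shutdown of translation initiation, altering the state it was meant to preserve.

Likewise, Candida yeast unable to make the sugar trehalose die during ordinary saline dilution, probably from osmotic shock, so colony counts understate how many were alive. In both cases, preparation changes the cells under study.

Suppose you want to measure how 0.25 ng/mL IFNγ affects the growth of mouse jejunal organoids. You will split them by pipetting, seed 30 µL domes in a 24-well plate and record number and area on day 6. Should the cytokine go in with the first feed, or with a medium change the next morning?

Splitting is also preparation that cells react to, and the first feed reaches them while they are injured. Pipetting corresponds to the drug or saline, and organoid number to the diminished readout. Here, however, the loss requires injury and cytokine together, so vehicle wells miss it and a tolerated dose looks toxic. Since you cannot omit splitting, separate the two in time.

This dose reduces establishment when added immediately, but not after 90 minutes, so choose the next morning.

1. Give every well 500 µL of cytokine-free medium.
2. After 24 hours, count organoids and add IFNγ or vehicle.
3. Refresh two days later.
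4. Withdraw after four days of exposure, since five can deplete stem cells.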